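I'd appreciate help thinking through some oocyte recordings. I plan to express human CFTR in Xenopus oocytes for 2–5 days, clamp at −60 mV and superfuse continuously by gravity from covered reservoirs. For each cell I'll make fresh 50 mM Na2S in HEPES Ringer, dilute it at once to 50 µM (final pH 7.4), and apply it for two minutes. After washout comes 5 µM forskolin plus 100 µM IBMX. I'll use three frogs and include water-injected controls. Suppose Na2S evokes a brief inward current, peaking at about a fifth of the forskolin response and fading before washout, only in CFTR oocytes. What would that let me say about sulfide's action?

If your interpretation proved wrong despite clean controls, I'd look first at the reagent. Na2S can carry polysulfides, which modify protein thiols, and water-injected oocytes wouldn't reveal a contaminant acting through CFTR. Fresh stock and immediate dilution limit oxidation, though they don't remove impurities already in the solid. At a rough 1% contamination you would have only about 0.5 µM, so I'd favour sulfide, while using clean, rinsed crystals and checking a second source before naming H2S as the active species.

The fading could also mislead you if H2S were escaping. However, covered reservoirs and continuous flow keep replenishing it, and losing most of it within two minutes is unlikely. The decline more probably reflects the oocyte's response.

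You could reasonably say that 50 µM Na2S transiently stimulates a CFTR-dependent current, peaking at about a fifth of the subsequent forskolin/IBMX response. Inward current at −60 mV fits chloride leaving through CFTR, and the silent water-injected cells argue against an endogenous conductance or electrode artefact. You couldn't yet say whether sulfide acts on the channel itself or upstream through cAMP and protein kinase A. CFTRinh-172 would confirm the current's identity, and kinase inhibition would begin to locate the action.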